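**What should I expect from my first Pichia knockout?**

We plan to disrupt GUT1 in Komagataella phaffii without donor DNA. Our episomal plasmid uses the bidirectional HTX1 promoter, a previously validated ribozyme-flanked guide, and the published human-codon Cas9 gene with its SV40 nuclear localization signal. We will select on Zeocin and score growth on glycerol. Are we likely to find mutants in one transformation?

**Best answer:** You are relying on a borrowed design, so ask whether its parts have worked in this combination. A targeting tag and codon choice that suit one protein can fail when another is put in its place. That happens in this very yeast: human-codon MAD7 with SV40 usually edits hardly at all, and does far better with the host's Set7 signal, by an amount that depends on the exact coding sequence. Nobody knows why.

The trouble, however, requires a change of partners, and you have made none. Your nuclease is Cas9, with the gene and signal already established for it in this host. Expect mutants to be easy to find. Transform the plasmid as it is, patch colonies onto glucose and glycerol, and sequence several that grow poorly on glycerol.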